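Can a test include a challenge and still be too easy? Engineered heart tissue with a potassium channel defect beats regularly when bathed in an adrenaline-like drug. Stimulate attached nerves that share the defect, and it turns irregular. The drug test looks demanding, but leaves out a second contributor on which the effect depends.

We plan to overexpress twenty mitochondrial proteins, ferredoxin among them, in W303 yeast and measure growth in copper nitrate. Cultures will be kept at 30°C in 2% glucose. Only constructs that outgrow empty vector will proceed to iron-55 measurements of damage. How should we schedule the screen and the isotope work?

Everything downstream depends on a filter that applies one stress to an otherwise vigorous system. If an effect requires an additional weakness, such a filter will reject it. The cases correspond in logic, though not in mechanism:

- The bath drug corresponds to copper alone.
- The overactive nerves correspond to a mild mitochondrial defect in the host.
- Regular beating corresponds to unchanged growth, probably owing to spare capacity.

Ferredoxin, a real target, would therefore never reach the isotope bench.

Put a change of host first on the calendar. Ferredoxin overexpression protects BY4741, with its faulty respiratory regulator Hap1, but not W303 or HAP1-complemented cells. The kind of weakness matters, since antioxidant deficiencies can remove or reverse the benefit. Next, titrate copper on empty-vector BY4741, trying 0.6–1.1 mM, and confirm ferredoxin rescue. Allow for three independent screening runs before booking isotope time. Because the host effect is known for just one protein, also reserve time to check important negatives with partial loss-of-function alleles, which can expose a target even in W303.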